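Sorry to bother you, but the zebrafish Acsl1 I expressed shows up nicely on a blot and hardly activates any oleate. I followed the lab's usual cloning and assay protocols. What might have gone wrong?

My first suspicion is that much of the protein is misfolded, since a blot detects inactive enzyme just as well as active enzyme. This is especially likely if the usual protocol involves expression in E. coli at 37 °C. Assay temperature comes next, because zebrafish live at about 28 °C and their enzyme may not last under conditions designed for mammalian proteins.

The quickest test is to assay a fresh aliquot at 25, 28 and 37 °C, sampling at 2, 5 and 10 minutes, alongside empty vector and an ACSL known to work. Try palmitate as well as oleate, although an Acsl1 should use both. If cooling restores activity, simply assay there. If the positive control also fails, remake the reagents. Reasonable starting conditions are pH 7.5, 5 mM ATP, 8 mM MgCl2, 0.25 mM CoA, 1 mM DTT and 50 µM oleate. Use fresh CoA, and watch for excess BSA or detergent, which can sequester the fatty acid.

If only your enzyme fails, spin the lysate at about 10,000 g, pellet membranes from the supernatant at 100,000 g, and blot and assay each fraction. In bacteria, protein mostly in the first pellet suggests inclusion bodies. Try inducing overnight at 18 °C with 0.1 mM IPTG, if your system uses it. Keep the prep cold and freeze single-use aliquots in 10% glycerol.

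Meanwhile, send the whole plasmid for sequencing, because a point mutation or missing exon can leave a convincing band. Zebrafish have two paralogs, acsl1a and acsl1b, so compare against the right reference. Check also whether the lab's vector adds a C-terminal tag, which can sharply lower the activity of some mammalian ACSLs. That may not hold for the zebrafish enzyme, so if you have one, test it against an N-terminally tagged or untagged version with a stop codon right after the last native residue. If the sequence is correct, the protein reaches the membranes and the only tag is N-terminal, try removing it.

Should that fail, express it in HEK293 cells or a yeast faa1 faa4 deletion strain at about 30 °C. The yeast has particularly low background, which helps because host activity can hide a weak signal.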